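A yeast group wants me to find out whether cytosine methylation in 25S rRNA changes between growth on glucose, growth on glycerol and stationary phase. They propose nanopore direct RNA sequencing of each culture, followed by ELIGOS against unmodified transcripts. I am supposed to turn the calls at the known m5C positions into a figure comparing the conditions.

The targets are m5C and the caller is ELIGOS, and that pairing worries me. With RNA002 and Guppy, it misses all three rRNA m5C sites in at least one wild-type E. coli strain. Experience differs between laboratories and yeast may behave otherwise, so I need to test detection here. A row of blanks could say nothing about growth conditions.

Wild type on glucose will be my reference, processed like the other cultures. At each position I'll downsample its replicates to the test condition's depth, requiring 20 reads or more, and run them individually against the unmodified RNA. I'll also check 10 nucleotides each way, since a nearby modification could supply the signal. Only consistent calls without such an explanation make a blank elsewhere a candidate loss.

CHEUI is worth trying on RNA002 reads. It recovers two of the E. coli sites at strict thresholds, though it doesn't establish the chemistry. I'll pilot the glucose cultures first and send any undetermined site or candidate loss for bisulfite sequencing before drawing the figure.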